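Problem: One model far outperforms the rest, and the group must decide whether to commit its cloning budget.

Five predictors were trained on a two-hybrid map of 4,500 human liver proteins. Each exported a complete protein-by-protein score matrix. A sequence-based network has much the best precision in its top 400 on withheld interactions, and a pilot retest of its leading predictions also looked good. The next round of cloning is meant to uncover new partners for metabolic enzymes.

Possible cause: The leader may be filling its list with proteins paired with themselves. These diagonal entries can be positive tens of times more often than the rest. Homodimers also confirm at the bench, so the pilot cannot rule this out. Steps 2 and 3 matter most.

1. Work out the two background rates. With N proteins, S self-interactions and E interactions between different proteins, they are S/N and E/[N(N−1)/2]. Their ratio estimates what guessing the diagonal gains.
2. Count self-pairs in each model's top 400, withheld hits and pilot confirmations. Counting distinct proteins will not reveal them.
3. Strip the diagonal and training pairs from all five candidate sets, and strip self-interactions from the withheld positives. Draw a new top 400 and recompute precision and area under the precision-recall curve. When ranking partners for one enzyme, exclude it from its own row.
4. Test self-interaction prediction separately against random self-pairs and self-pairs sorted by training degree, because self-interacting proteins tend to have many partners.
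5. Compare the masked lists with a baseline that multiplies the two proteins' training degrees, and break results down by degree. Even correct predictions may crowd into a few dense families.
6. Divide the pilot results by pair type. Report positives/(positives + negatives), counts and confidence intervals, with failed tests and autoactivators listed separately. Few tested pairs of different proteins means partner finding remains unvalidated.
7. Pick the next clones from the masked rankings, and run positive and random reference pairs with them.

Decision: Back the leader for partner discovery only if its advantage holds off the diagonal. Otherwise, credit its original lead to self-interaction prediction. Evidence on how often models behave this way is thin, so do not assume it from the architecture. The counts and the rerun will tell you for this map.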